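A quick reader of calcium imaging results might decide that neural activity propagates weakly in one group of animals, when that group merely had fewer neurons recorded. The regression estimate sinks as the cell count falls. In general, a comparison is unsafe when something incidental both moves the score and differs between groups.

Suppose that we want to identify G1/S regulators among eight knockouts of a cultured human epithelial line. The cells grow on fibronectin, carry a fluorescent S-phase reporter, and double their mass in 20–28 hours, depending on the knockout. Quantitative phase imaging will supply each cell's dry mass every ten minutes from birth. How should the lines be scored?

The lines vary in a background trait that would enter any score based on growth, and could be sorted by that trait alone.

| Role | Neurons | Cell lines |
|---|---|---|
| Wanted property | Propagation | G1/S control |
| Tempting score | Regression estimate | Log mass gain in G1 |
| Incidental input | Cell count | Growth rate |
| False finding | Weak propagation | Lost inhibitor |

Budding yeast daughters doubling in 86–124 minutes should be scored on G1 duration at matched birth size, because slower growth reduces their gain while barely changing their wait. Human cells may instead wait longer, which would make duration misleading too.

Test this first. Slow the parental line across the knockouts' range, preferably in more than one way, and plot G1 duration against birth mass. If the curves coincide, score each knockout by its difference in median duration within shared birth-mass bins. If they separate, compare its durations with those of parental cells growing equally fast.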